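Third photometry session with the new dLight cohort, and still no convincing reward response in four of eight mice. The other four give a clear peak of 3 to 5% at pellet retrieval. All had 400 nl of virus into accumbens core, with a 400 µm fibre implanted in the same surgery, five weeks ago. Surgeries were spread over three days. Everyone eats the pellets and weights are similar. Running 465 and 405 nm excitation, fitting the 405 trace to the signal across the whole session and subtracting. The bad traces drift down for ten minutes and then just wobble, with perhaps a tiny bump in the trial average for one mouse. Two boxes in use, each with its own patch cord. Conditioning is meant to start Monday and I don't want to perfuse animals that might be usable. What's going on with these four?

My best bet is that the fibres in those four aren't sitting over enough dLight, through misplacement or a poor injection. A downward drift followed by wobble fits bleaching autofluorescence with little sensor signal, and at five weeks more waiting is unlikely to help. A faulty patch cord can look identical, though, so don't perfuse yet.

First, list the mice by box and surgery day. Failures sharing a box point to the optics or event timestamps, while a shared day suggests a virus aliquot, blocked needle or coordinate error. Then run a good and a bad mouse in both boxes. Clean the ferrules, check they meet fully in the sleeve, and match 465 nm power at the cord tips, typically 20 to 50 µW. If the failure follows the box, replace the sleeve and cord and check the retrieval timestamps.

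The correction could also be hiding a small response. A whole-session fit is dominated by bleaching, and 405 nm is an imperfect reference for dLight. Drop the first ten minutes, detrend each channel separately, and average each around both pellet delivery and retrieval, since the response can shift to the dispenser sound. A peak at 465 nm without a matching one at 405 nm suggests a usable mouse, and the one with the tiny bump is your best candidate.

Before Monday, give all four about 20 to 30 unpredictable pellets on the proven setup, with a good mouse as a control. Bleach the cords overnight beforehand, with no animals attached, to lower the background. Look for spontaneous transients too, which a working accumbens recording normally shows even without reward.

Start conditioning with the good four plus any that pass, and carry a borderline mouse along under an inclusion rule set now. Those that stay flat can still provide behaviour. When you do perfuse, stain for GFP and check whether the tip lies within about 200 µm of expression before repeating those coordinates.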